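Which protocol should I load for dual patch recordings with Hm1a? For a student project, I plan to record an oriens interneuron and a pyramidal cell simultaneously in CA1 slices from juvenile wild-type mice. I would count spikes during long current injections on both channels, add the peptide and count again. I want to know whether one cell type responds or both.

Nearly everyone starts with those spike counts, but they can stay almost flat in both cell types while Hm1a makes each more likely to fire to synaptic input.

Keep the cells near −60 mV without synaptic blockers. Find a Schaffer collateral intensity that yields four to six spikes from ten shocks at 1 Hz. Each cell needs its own setting, so test them in turn. Reuse exactly those settings in 50 nM Hm1a. Before and during the drug, also give 10 ms rheobase pulses and take threshold where dV/dt reaches 10 mV/ms. Monitor the fiber volley and field EPSP, as the latter can grow, and compare groups against time-matched vehicle.

My bet is that the small threshold drop Hm1a causes is what converts near misses into spikes. I would give dendritic amplification more credit if shocks still outperformed brief somatic pulses when both began at 50% firing. For your project, load the fixed shocks and the threshold pulses for both cells.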